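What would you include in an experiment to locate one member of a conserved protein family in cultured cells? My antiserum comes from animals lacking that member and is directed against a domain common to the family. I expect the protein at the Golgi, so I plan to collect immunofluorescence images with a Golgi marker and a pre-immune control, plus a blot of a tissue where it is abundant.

Build the experiment around matched cells that lack your target and keep its relatives. A knockout host can produce antibodies that recognize a paralog it expresses. That is established for GGA3 and GGA1 on denaturing blots, while other families and fixed cells must be checked individually. Neither your marker nor your pre-immune control would expose a Golgi paralog.

1. Blot the exact cells you will image beside the rich tissue, probing for all family members with purified standards. Don't borrow expression data from another species, tissue or age. With little target present, a paralog could account for nearly all the staining.

2. Identify bands in tissue expressing both proteins. The target's band disappears in its knockout. A paralog's band survives there, weakens in that paralog's heterozygote and disappears in its knockout.

3. Whatever the blot shows, stain wild-type and target-null cells identically, and verify equal paralog levels by blotting.

Place your protein at the Golgi only if the null cells lose the signal. Short of that, say that the serum labels the Golgi and list the expressed paralogs as candidates.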